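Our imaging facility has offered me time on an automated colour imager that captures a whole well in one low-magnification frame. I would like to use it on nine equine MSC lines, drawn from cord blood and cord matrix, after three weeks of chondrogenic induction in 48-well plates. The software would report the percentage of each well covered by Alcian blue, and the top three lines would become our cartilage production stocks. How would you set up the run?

Add a sponge culture for each line and use that to fill your three places. Percentage coverage counts blue cells and blue deposits alike. Equine cord matrix monolayers carry their stain intracellularly and cord blood monolayers extracellularly, so both register as positive, yet only cord blood cells build abundant cartilage matrix in 3D.

After scanning, view the wells at 20× with phase contrast and enter the stain's location beside each coverage value. Keep this descriptive, as selecting on location is untried.

For the deciding assay, load 500,000 cells in 20 µl into each 5 × 2 mm type I/III collagen sponge. After 1 hour at 37 °C, add incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, omitting the factors from controls. Harvest after 28 days at 21% oxygen. Examine safranin O, type II collagen protein and Col2a1, Acan and Sox9 transcripts, adding type I collagen and alizarin red for fibrous matrix and mineral.

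Make your stocks from the three lines with the most cartilage-rich sponges.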